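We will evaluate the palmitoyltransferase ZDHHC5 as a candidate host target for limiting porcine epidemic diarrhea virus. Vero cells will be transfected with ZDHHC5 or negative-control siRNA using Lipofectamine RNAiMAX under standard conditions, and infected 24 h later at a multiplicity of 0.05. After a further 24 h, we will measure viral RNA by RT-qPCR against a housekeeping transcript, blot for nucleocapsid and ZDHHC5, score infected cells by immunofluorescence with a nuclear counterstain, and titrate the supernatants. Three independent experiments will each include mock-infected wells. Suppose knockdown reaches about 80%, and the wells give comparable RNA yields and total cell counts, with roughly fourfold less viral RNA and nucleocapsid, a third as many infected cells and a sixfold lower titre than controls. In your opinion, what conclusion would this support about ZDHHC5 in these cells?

These readouts respond to the amount of viral RNA and protein, the number of antigen-positive cells and the infectious particles released. At a multiplicity of 0.05, they reflect both initial infection and subsequent spread. If ZDHHC5 were dispensable and its siRNA otherwise harmless, the ZDHHC5 band would fade while all the viral measures stayed at control levels.

Toxicity over 48 hours could mimic a specific effect, since dead or sick cells make less virus. A sixfold loss of titre, however, would require substantial cell loss or impairment, which should show in cell counts or RNA yields. Both are comparable, viral RNA is normalised to a host transcript, and the proportion of infected cells itself falls. Subtle stress is possible, but general toxicity is an unlikely explanation.

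The siRNA could also act through something other than its target. Interferon induction is a poor candidate because Vero cells cannot produce type I interferon, and the control siRNA accounts for transfection itself. Sequence-specific silencing of another gene remains possible, although it would have to hit something that limits the virus severalfold while sparing the cells. That is less likely than an effect of the verified 80% knockdown, and a second siRNA or a resistant rescue construct would settle it.

The results would support the conclusion that ZDHHC5 promotes efficient porcine epidemic diarrhea virus infection in Vero cells and merits further evaluation as a host target. They would not establish that it is essential, which stage it assists, or whether it acts by palmitoylating spike.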